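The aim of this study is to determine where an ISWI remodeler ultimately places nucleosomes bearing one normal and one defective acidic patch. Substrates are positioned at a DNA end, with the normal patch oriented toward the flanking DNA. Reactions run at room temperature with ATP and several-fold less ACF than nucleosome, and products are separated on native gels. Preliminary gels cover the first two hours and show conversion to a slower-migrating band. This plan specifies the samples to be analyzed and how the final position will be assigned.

**Rationale.** The two-hour product will be treated as provisional. ISWI moves octamers toward the normal patch, so the band is expected to rise at the center and fall as the far end approaches. No more than enzyme/(2 × nucleosomes) of the substrate can hold an ACF dimer at any moment, and sliding should slow as the remaining DNA shortens. The fall may therefore need overnight to days, leaving a short experiment looking like ordinary centering.

**Primary comparison.** The limiting-enzyme series will be sampled at 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours. A concurrent series will use excess enzyme, for example 100 nM ACF on 40 nM nucleosomes, with additional 15- and 30-second samples. It should reveal the probable destination much earlier.

**Controls.** Symmetric wild-type nucleosomes will define centered mobility. An ATP-free reaction lasting the full period will measure spontaneous repositioning and disassembly.

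**Quantification.** Centered, end-positioned and free DNA signals will each be divided by the lane total and plotted against time. ATP-dependent hexasomes and free DNA will be retained as possible products, since travel past an end appears to destabilize the particle.

**Decision rule.** An endpoint will be declared only if late samples separated several-fold in time agree and also resemble the excess-enzyme outcome. Matching one- and two-hour lanes will not qualify. Disagreement between concentrations will first be investigated as incomplete remodeling. Stalled reactions will be split and given either fresh ATP or fresh enzyme to check for exhaustion. If change continues through the last sample, only its direction will be reported.

**Position assignment.** Histone-DNA cross-linking will locate the product, because nucleosomes at either end migrate alike.

**Limitations.** Support for the multi-day timescale is qualitative and confined to Drosophila ACF, and 90 hours does not guarantee completion. Human ACF, higher activity or warmer conditions may permit a shorter schedule, which will be adopted only after a pilot meets the decision rule.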